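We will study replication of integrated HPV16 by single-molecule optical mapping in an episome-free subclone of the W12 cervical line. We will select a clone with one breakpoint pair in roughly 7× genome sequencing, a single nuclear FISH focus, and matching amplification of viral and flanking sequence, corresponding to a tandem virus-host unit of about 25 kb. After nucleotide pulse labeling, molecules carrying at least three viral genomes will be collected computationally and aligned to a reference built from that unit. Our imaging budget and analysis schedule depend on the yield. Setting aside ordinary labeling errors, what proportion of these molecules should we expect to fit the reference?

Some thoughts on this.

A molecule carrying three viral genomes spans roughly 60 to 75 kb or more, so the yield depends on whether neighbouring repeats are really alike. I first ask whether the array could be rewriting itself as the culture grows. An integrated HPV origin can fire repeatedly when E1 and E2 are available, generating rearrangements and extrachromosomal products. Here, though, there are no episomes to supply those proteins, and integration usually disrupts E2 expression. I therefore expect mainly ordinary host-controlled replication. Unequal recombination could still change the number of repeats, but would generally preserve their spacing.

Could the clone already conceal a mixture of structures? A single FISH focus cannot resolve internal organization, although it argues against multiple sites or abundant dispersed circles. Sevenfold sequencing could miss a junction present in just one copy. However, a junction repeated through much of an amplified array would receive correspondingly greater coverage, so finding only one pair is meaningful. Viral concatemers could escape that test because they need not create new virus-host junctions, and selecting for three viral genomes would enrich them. Does matching amplification exclude them? It suggests that most copies alternate with host DNA, but a rough depth ratio could hide a sizeable minority. Three consecutive viral genomes also need only 24 kb of intact DNA to qualify. A virus-only array could thus share the single focus and supply a substantial fraction of molecules that cannot fit the reference.

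I would not budget on nearly all fitting, and these criteria give no reliable percentage. I would first run fiber-FISH on the chosen passage, with viral and flanking probes in different colours, and classify about a hundred virus-positive fibers, including those without flanking signal.

If almost all alternate, the single reference is adequate. If continuous viral tracts appear, they need a second, head-to-tail reference, and their replication cannot be assigned to the mapped site, since the fibers alone do not locate them. I would set the imaging budget from the alternating share among fibers carrying at least three viral genomes.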